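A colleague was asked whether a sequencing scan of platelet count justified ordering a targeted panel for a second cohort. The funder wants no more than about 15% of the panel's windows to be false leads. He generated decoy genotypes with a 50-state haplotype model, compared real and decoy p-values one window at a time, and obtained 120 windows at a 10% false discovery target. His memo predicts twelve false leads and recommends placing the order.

Multiplying the target by the number selected is customary, but it assumes a calibration that he has not checked. His decoys are hidden Markov model knockoffs, which can overshoot the target when scored by marginal p-values, for common and rare variants alike. The likely cause is that null windows absorb signal from linked causal variants while their decoys absorb too little. No general correction factor is known, so the order should wait for the following reanalysis.

1. Group tightly linked variants into clusters, and interpret each cluster as a unit.
2. Build sequential knockoffs, which tend to be better calibrated with these scores. Regress each dosage in turn on nearby correlated variants outside its cluster and their existing knockoffs, then add permuted residuals to the fitted values. Generate five sets jointly to stabilize selection.
3. Calculate T = −log10(p) identically for real and knockoff windows. Include ancestry principal components, because knockoffs do not remove stratification.
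4. Take each window's largest T minus the median of the rest as its margin. Among margins of at least t, count R real winners and K knockoff winners. Keep the real winners at the smallest t giving (1 + K)/(5 × max(1, R)) ≤ 0.10.
5. Confirm that correlations between variants in different clusters survive when one is replaced by its knockoff.
6. Most importantly, validate generator and score together. Simulate hundreds of traits on the cohort's genotypes, with known causal variants and realistic effects, and run the entire pipeline. Average the fraction of selections containing no causal variant, scoring empty lists as zero. Repeat at several distance tolerances to distinguish near misses. Shuffled traits will not do, since they contain no signal to leak.

If calibration holds, a tenth of the new list is a reasonable rough count of false leads, and the order can proceed. If he keeps the old list, he should compare its simulated rate with the funder's 15% limit.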